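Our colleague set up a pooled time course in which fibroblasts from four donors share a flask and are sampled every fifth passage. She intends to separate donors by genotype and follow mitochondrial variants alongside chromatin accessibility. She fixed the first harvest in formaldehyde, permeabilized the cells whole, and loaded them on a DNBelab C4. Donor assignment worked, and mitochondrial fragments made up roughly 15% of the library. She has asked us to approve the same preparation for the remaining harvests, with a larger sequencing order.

The fixative should change before the order grows. Pooling does nothing to relieve the poor mitochondrial recovery that formaldehyde gives on C4. Cold methanol can raise that share roughly fourfold while sharpening the signal at transcription start sites. It forms no protein–DNA crosslinks, which are suspected, though not proven, to impede amplification after encapsulation. Extra sequencing cannot retrieve molecules that never entered the library.

She should prepare a spare flask as follows, centrifuging for 5 minutes at 4°C each time. Washed cells go into 1 mL of precooled absolute methanol for 10 minutes on ice. They are spun at 300 × g, gently taken up in 1 mL of cold PBS, and spun again.

The pellet then spends 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, with neither Tween-20 nor digitonin. She adds 1 mL of wash buffer, which is the same mixture at pH 7.4 without NP-40, and spins at 400 × g. After two further washes, the cells go into PBS with 1% BSA for DAPI counting and tagmentation.

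Leakage could make pooled donors appear to share variants, so she also needs a human–mouse control. Reasonable targets are less than 1% foreign mitochondrial signal and around 2% mixed-species droplets. Ordinary nuclei, sequenced equally deeply, should give similar aggregate peaks. Support for methanol covers few cell types, so her own pilot must confirm the gain.

After mapping to a reference masked for nuclear mitochondrial copies, she can size the order. Mapped pairs per cell equal desired depth times mitochondrial genome length, divided by the product of mitochondrial fraction, usable bases per pair and nonduplicate fraction. Each cell must also retain several thousand unique nuclear fragments. Finally, she should repeat the baseline so that fixative is not confounded with passage.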